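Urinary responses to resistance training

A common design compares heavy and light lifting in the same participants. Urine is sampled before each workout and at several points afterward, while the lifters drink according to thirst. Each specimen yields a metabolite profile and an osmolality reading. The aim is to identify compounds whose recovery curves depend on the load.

Two conditions must hold before a concentration is divided by osmolality. The compound must remain quantifiable in dilute specimens, which is established by inspecting their peaks and counting readings below the quantification limit for every load and time. Its raw concentration must also follow osmolality, with a log-log slope near one, checked within groups as well as overall. Withhold failing compounds from the normalized analysis. Otherwise, a noise floor, substituted constant or dilution-independent compound doubles whenever osmolality halves, and unequal thirst is mistaken for a response to load.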